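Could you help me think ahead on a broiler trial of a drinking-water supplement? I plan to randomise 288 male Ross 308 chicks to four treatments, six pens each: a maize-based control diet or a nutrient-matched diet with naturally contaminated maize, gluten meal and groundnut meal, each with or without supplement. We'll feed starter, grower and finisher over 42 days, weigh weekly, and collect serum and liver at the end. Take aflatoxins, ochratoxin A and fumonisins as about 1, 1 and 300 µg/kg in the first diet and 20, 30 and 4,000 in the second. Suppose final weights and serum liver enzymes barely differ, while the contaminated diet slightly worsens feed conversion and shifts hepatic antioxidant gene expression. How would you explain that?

Let's put the doses on the board first. Aflatoxins at 20 µg/kg sit around the usual poultry feed limit, while ochratoxin A at 30 and fumonisins at 4,000 are well below the commonly used guidance values of 100 and 20,000. Broilers are fairly tolerant, so even with all three together we'd expect a mild challenge.

Now, what do serum liver enzymes rely on? The familiar panel comes from mammals and assumes that an enzyme is abundant in liver, reasonably specific to it, and released by damaged cells. In chickens, ALT is insensitive, and AST also comes from fast-growing breast muscle. We could therefore miss slight injury. But to overturn our reading, the panel would have to be hiding substantial liver disease, which is unlikely at these doses in birds growing normally.

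Could the ingredients themselves explain the feed conversion? Mould-damaged material can have less digestible energy and more oxidised fat despite matching on paper. Roughly a per cent or two of usable energy could matter for a small conversion difference, so we should attribute the effect to the contaminated diet as a whole. Nutrient matching limits this contribution, and the toxins are a plausible cause of both changes.

We'd explain the result as a subclinical response to low-level mixed exposure. The liver adjusts its antioxidant defences without much cell leakage, while small costs in gut function and metabolism mean that birds eat slightly more to reach the same weight. Gene expression shows a response, though it doesn't by itself prove oxidative damage. For the supplement, we'd focus on the diet-by-supplement interaction in pen feed conversion, and use the liver samples for histology and lipid peroxidation, because final weight and serum enzymes leave little to rescue.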